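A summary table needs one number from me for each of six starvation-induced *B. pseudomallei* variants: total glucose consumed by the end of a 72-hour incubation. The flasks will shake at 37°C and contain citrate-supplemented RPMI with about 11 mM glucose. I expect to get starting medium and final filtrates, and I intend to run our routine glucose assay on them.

Timing decides this. For an early sample or a rate, I'd need the decline in glucose and gluconate together, in molar units, because something like 30–90% of the sugar lingers as gluconate at the peak. In starvation-induced variants grown this way, though, that gluconate is gone by 30–60 hours. My only endpoint comes later, when glucose loss gives the correct total.

The routine assay will do. I'll subtract final glucose from initial glucose, multiply by culture volume and put those values in the table.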